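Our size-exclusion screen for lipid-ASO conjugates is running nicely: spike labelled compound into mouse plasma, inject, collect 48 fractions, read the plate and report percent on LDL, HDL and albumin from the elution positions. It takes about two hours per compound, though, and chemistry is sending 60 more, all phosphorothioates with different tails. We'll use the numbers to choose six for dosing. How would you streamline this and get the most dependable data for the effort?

I'd move to an inline fluorescence detector, assuming that's your label, with a cooled autosampler and a short column such as Superose 6 Increase 5/150. At roughly 20 minutes per run, all 60 fit in duplicate into two or three days. If you must collect fractions, pool them into four or five windows.

First, check that the percentages reflect binding in plasma. The column dilutes the sample and separates complexes, so fast-dissociating compounds can leave albumin and make lipoprotein binding look larger. Phosphorothioates also bind other proteins that coelute with LDL, HDL and albumin. Report the albumin window as "60 to 80 kDa", since scarcer, tighter binders, possibly histidine-rich glycoprotein (HRG), may contribute. Run three contrasting conjugates in whole plasma, lipoprotein-depleted plasma and buffer, alongside the labelled, unlipidated parent. Signal that persists after depletion isn't lipoprotein binding, and a profile that changes with flow rate suggests dissociation. If albumin binding will drive your choice, add albumin depletion and add-back.

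For the screen, use one aliquoted plasma pool, a spike near your expected plasma concentration and 30 minutes at 37 °C. Include a reference every ten injections and record recovery, since greasy tails stick and carry over.

Treat the results as broad classes. Confirm the best dozen by fluorescence polarisation against purified albumin, HDL, LDL, HRG and transferrin, which avoids separation, and check a few unlabelled because the dye can shift binding. Rank carriers roughly by plasma concentration divided by Kd, remembering that scarce ones may saturate at dosing levels. Then choose six that span the profiles, since plasma partitioning alone may not predict knockdown.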